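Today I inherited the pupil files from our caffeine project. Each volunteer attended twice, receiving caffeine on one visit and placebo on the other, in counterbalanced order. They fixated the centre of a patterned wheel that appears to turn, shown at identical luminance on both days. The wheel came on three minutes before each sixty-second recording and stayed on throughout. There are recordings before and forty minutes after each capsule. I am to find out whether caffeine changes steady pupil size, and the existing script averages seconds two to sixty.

An illusion and a script that skips two seconds make me pause. That combination matters when the skipped seconds follow the picture's appearance, since an illusion can produce an early constriction that has faded by the time a late window opens. In that case I would score from onset and fit the initial slope.

But this wheel had been visible for three minutes when each file began. Time zero is merely when the tracker started saving, so there is no onset response in the omitted samples. I am also comparing steady size under the same image. The script can stay.

I will clean out blinks, average seconds two to sixty, and subtract the pre-capsule value from the post-capsule value for each visit. Then I will take caffeine minus placebo for each volunteer and report the mean with its confidence interval. I should confirm that fixation and room lighting were comparable, and look for pupils near 8 mm, which would have little scope to enlarge.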